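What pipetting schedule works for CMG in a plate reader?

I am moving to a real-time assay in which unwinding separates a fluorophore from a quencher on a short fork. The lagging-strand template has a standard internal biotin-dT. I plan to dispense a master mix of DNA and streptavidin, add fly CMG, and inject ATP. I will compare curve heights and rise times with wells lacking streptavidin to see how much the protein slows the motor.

Put CMG on the DNA before the blocking protein goes into the well. Fluorescence depends on how many forks acquired a helicase, just as a gel band does. With your master mix, the amplitude could fall by around half, probably through poorer loading, even if moving helicases pass freely.

Preincubate 5 nM fork, 50 nM CMG and 0.1 mM ATPγS at 37°C for two hours. Dispense excess traptavidin and wait for saturation, using a time established by gel shift. At 30°C, inject ATP to 2.5 mM along with excess biotin and single-stranded competitor to limit unwinding to one round. Reserve wells for the reverse order and for no obstacle, since the loading penalty depends on the substrate. Examine timing as well as height, because equal plateaus can conceal a pause.

Your reader also cannot tell whether the obstacle is still attached. Streptavidin is stable on single-stranded biotin-dT but dissociates from the duplex form, which is why traptavidin or a PEG4 linker is preferable. Incubate bound duplex with free biotin and no CMG for a full read at the same temperature, then check retention on a gel.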